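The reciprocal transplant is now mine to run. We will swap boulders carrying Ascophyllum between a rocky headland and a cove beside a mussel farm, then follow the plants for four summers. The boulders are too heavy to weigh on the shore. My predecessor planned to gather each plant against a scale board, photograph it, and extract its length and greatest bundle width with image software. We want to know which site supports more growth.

Length times greatest width squared would normally predict mass well, but a photograph includes trapped mussels just as a tape does. Settlement in the cove could masquerade as faster growth, with 10% extra width adding about 20% to mass. Teasing apart the byssus-bound shoots would break my transplants.

So I need a dimension below the tangle. At both sites, I will record length, L, and tape the circumference, c, around all shoots 2–3 cm above the holdfast, keeping height and tension fixed. The photographs can document fouling.

For calibration, I will measure about 200 other plants that way, then cut, clean and weigh them. I will fit ln(mass) = a + b ln(L × c), check whether the sites need different slopes, and back-transform with a bias correction. I expect a looser fit, so my comparison will use group totals.

I have no firm figure for how much mussels distort width. Photographing spare fouled plants before and after cleaning, and weighing whatever snaps off, will give me some idea.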